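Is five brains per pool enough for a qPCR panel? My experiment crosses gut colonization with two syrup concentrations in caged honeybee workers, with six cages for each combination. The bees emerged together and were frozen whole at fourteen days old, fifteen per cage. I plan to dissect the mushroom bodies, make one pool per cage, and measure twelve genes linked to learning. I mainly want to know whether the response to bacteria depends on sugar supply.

What stands out is that you are pooling fourteen-day-old bees. Since about day eight, your cages have probably held differing mixtures of nurse-like and forager-like workers. Those states can differ in roughly ten times as many brain genes as colonization changes, notably around the mushroom bodies. A few forager-heavy pools could imitate an interaction, and you cannot unmix them afterward.

Keep the tissues separate until each bee has a label. Take body and gut weights and blind hypopharyngeal gland scores. Run GC–MS on a ten-minute hexane extract of each unwashed, gutted abdomen, and convert the cuticular hydrocarbon peaks to proportions. Cluster these alongside nurses and foragers from the source hives, using Ward's criterion and Euclidean distances. Verify that the forager-like cluster is lighter and has smaller glands.

Then check whether either factor, or their interaction, predicts state in a binomial mixed model with cage nested in colony. If none does, build every pool from the commoner state or from one fixed mix. If any does, assay randomly chosen individuals and report the effects both with and without a state term.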